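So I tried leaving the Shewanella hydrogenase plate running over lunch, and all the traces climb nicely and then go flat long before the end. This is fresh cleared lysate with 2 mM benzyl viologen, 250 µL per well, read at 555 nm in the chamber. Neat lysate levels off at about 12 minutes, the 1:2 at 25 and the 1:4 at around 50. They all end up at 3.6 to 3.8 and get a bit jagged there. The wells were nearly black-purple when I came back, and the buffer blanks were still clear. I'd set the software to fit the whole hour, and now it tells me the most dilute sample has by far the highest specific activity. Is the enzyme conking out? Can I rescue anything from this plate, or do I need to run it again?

Your enzyme looks fine, and the plate is probably usable. The jagged plateau at 3.6 to 3.8 is the reader's absorbance ceiling. Each twofold dilution takes twice as long to reach it, just as it should. Fitting the whole hour includes the plateau, penalising concentrated samples most.

Refit only the early linear portion, after any lag and below an absorbance of about 1.5. That means roughly the first 4, 8 and 16 minutes for neat, 1:2 and 1:4. Subtract the blank slope and normalise to protein, and the specific activities should agree closely.

You need about five points per fit. If the neat wells have too few, use the dilutions. Only rerun if those are also too sparse, using 1:10 and 1:20 lysate and reading every 20 to 30 seconds.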